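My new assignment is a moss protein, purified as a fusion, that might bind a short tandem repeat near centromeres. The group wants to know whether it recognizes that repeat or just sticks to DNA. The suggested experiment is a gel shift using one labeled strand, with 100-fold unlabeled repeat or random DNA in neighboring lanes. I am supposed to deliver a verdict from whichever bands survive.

A shift absent with the tag alone would establish DNA binding. But if both competitors erase it, I still won't have my verdict, because plenty of weak competitor can displace a tighter probe. I might also have labeled the poorer strand.

The viral protein U94 loses its shift this way, yet by surface plasmon resonance (SPR) it shows no detectable binding to a scrambled strand and prefers one telomeric strand about 100-fold. Why those assays disagree is unknown. My protein may behave differently, so I need to check its affinities. SPR is available to me, though it hasn't been shown to beat a carefully titrated gel.

1. I will order both strands, the duplex and scrambled controls matched for length and composition, all biotinylated. This comparison matters most.
2. I will vary repeat number at constant length, so that I don't confuse too few repeats with too short a DNA.
3. I will immobilize about 60 response units of each. In buffer with 0.1 M NaCl, I will inject a blank and twofold protein steps from 50 to 800 nM, allowing three minutes for association and ten for dissociation. I will move the range to bracket each dissociation constant (Kd).
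4. I will fit plateaus to R = Rmax × P/(Kd + P), with P the protein concentration. Without plateaus, I will inject longer or fit the kinetics. I will report apparent Kd ratios, using a lower bound on Kd for undetectable binding.
5. I will run the tag alone and a binding-site mutant, if we have one.

Should gel and sensor conflict, I will label each strand in turn and titrate identical and scrambled competitors from 1- to 100-fold at subsaturating protein, with and without 0.1 M NaCl. Much weaker scrambled competition means a preference, condition-dependent if it needs salt. Equal competition throughout suggests nonspecific binding in those conditions.

I will order the full DNA panel and base my verdict on the affinities.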